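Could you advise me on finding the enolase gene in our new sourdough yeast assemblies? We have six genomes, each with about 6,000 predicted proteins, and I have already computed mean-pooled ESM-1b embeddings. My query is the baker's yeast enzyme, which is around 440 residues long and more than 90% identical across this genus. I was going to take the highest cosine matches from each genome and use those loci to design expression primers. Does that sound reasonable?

Yes, go ahead with cosine. The risk arises with short, highly divergent peptides, which unrelated reading frames can crowd out of a genome-wide shortlist. Those searches call for Manhattan or Euclidean distance on unnormalized embeddings. Your enzyme is long and strongly conserved, so its counterparts should stand well clear of the background. Sort each proteome by descending cosine similarity and keep the leading matches, allowing for duplicate genes. Metric performance has been inconsistent across labs, so confirm your hits by full-length alignment before ordering primers.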